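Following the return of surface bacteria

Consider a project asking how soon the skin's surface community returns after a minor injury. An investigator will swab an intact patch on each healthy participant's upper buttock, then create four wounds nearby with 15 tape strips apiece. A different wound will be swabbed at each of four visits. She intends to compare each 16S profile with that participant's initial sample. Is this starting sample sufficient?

Baselines become a problem when a fresh wound must represent the deep community. Around 15 strips can take away the layers carrying most recoverable bacterial DNA and leave nothing detectable. Laboratories differ on this, so anyone needing a deep reference should test several depths against blanks.

Here the question concerns the surface, and the reference comes from unstripped skin with its outer layers still present. Extra depths are unnecessary. The investigator should proceed with routine blanks and compare each visit with the same person's intact patch.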